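β8 integrin pulls down detectable neuropilin 1 from a neighbouring cell only when its own cell makes neuropilin 1 too. Mix cells that each express just one of these membrane proteins, and the blot stays blank however often you repeat it. Any binding test that omits a member of the working complex risks such a misleading negative.

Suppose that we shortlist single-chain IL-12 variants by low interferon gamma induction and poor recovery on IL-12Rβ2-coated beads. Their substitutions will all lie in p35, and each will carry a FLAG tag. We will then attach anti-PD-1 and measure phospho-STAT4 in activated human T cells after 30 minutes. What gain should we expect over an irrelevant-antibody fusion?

The beads, like the cell mixture, are one participant short, and so can miss an association that the full set supports. Here the absentee is IL-12Rβ1, which T cells supply. A variant lost from the beads may still bind those cells well, and if so, expect little or no gain. Its p40 probably does the capturing that the antibody was meant to take over.

With the integrin, completing the system recovers a wanted interaction. Here it exposes an unwanted one, since candidates for rescue should have lost binding to intact cells.

1. Add p40-interface variants to the panel, and leave off the targeting antibody.
2. Titrate variants and wild type from 10 pM to 1 µM on cells expressing both chains, detecting FLAG by flow cytometry.
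3. Subtract receptor-negative background, and confirm on activated T cells.
4. Advance variants with greatly reduced binding that still signal at high concentrations.
5. Compare the EC50 values of their targeted and control fusions, checking that any gain disappears without PD-1.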